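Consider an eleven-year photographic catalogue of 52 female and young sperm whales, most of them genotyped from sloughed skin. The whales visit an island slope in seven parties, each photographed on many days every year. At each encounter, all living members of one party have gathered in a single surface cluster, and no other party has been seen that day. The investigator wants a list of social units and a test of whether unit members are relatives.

The natural first move is to link whales identified within two hours of each other in at least two years, and to call each connected set a unit. For this catalogue, that is correct.

The rule can mislead over a decade because it adds links and never removes them. Parties that gradually merge, or matrilines that often travel apart, can end up under one name, and association must then be examined year by year. Here, however, every party was complete and alone at every encounter. Each year therefore gives the same grouping, apart from births and deaths, and pooling hides nothing.

Apply the rule without consulting the genotypes. Estimate relatedness for every genotyped pair, and build a second matrix containing 1 for unit mates and 0 for other pairs. Correlate the two matrices. Then shuffle the whale labels of one matrix several thousand times, moving rows and columns together. The proportion of shuffles giving a correlation at least as large as the observed one is the one-sided P value. Report it with mean relatedness within and between units.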